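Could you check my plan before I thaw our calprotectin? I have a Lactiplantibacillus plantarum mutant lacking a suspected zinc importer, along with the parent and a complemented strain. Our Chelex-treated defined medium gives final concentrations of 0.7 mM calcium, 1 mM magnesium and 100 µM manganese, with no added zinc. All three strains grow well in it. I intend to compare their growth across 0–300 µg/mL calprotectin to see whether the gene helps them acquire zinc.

Go ahead with the comparison as planned. These assays can mislead when calprotectin exhausts manganese along with zinc, because the parent then stalls too and may look just like the mutant. Your wells, however, contain 100 µM manganese. At one manganese ion per heterodimer, your highest dose can capture only 300 ÷ 24, or 12.5 µM. Most of the supply remains, so the recipe needs no change.

Start the three strains at equal density, keep the volume of protein buffer constant, and record full growth curves. Include matching wells with enough zinc to exceed the protein's capacity, which is 25 µM at your top dose. Look through the curves, then express each strain's growth as a fraction of its growth in the same medium without protein. Quote an IC50 only where the fit converges.

Greater sensitivity in the mutant, reversed by zinc and by complementation, would support your hypothesis. Calprotectin findings vary between laboratories, so check yours independently with a TPEN titration in rich medium, again including zinc rescue.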